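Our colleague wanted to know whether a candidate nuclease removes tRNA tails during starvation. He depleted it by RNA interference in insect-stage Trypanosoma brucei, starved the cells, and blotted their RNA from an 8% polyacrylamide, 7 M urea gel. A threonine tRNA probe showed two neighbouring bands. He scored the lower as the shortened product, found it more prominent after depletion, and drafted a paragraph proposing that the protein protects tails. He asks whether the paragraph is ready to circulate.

It is not ready, because the conclusion may be backwards. The scoring assumes that the shorter molecule travels farther. Under these conditions, threonine tRNA missing its three-nucleotide CCA tail actually runs above the intact form. A larger share in the lower band would then mean less trimming after depletion, as expected if the protein helps remove tails.

He should settle the identities by testing the ends. After deacylating the RNA, he should ligate an adapter with a splint that accepts only a complete tail, and see which band is depleted as the ligation product appears. That band is intact tRNA. The other should survive mild alkali and fail to bind leader or trailer probes, which excludes charged tRNA and precursor.

He also needs fed, starved and refed control cells, along with sequencing counts of complete, partial and missing tails. Tailless reads and the upper band should rise and fall together. When these checks agree, he can recalculate trimmed/(trimmed + intact) for depleted and control cultures, leaving out the much smaller 3′ half, and rewrite the paragraph.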